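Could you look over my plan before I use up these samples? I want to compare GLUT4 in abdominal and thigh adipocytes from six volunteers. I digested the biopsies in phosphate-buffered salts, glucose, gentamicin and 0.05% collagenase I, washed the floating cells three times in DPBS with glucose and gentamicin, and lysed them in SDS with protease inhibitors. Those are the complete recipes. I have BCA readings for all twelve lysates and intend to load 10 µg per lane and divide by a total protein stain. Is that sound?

None of your solutions contains bovine serum albumin (BSA), including the digestion mix, so your plan is sound. Trouble arises when adipocytes are isolated with BSA, which can survive repeated washing, count as sample protein and attract antibodies just above GLUT4. Your cells never met it, so you can take the BCA readings at face value.

1. Pool a little of each lysate and run a series from 2.5 to 20 µg. For both the stain and GLUT4, divide each lane's share of the summed signal by its share of the summed load. Values near 1 show that the response is proportional.
2. If 10 µg lies in that range, load it as planned, keeping each volunteer's two samples on the same gel.
3. Image total protein on the membrane straight after transfer, then probe for GLUT4 at about 54 kDa.
4. Divide each band by its lane's total protein signal, and compare abdomen with thigh within each volunteer.

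You have no reason to repeat the isolations, add washes or change your reference.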